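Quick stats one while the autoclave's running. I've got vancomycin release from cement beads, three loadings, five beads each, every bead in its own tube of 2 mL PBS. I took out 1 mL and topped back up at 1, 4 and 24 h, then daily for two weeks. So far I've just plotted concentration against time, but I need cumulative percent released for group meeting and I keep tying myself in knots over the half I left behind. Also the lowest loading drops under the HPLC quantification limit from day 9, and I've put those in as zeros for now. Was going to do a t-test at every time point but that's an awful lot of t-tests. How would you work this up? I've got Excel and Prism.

Add what's in the tube now to everything you've already removed: cumulative mass = (current concentration × 2 mL) + (sum of all earlier concentrations × 1 mL). In Excel, with a text header in B1 and µg/mL from B2, enter =2*B2+SUM(B$1:B1) and fill down. Readings of 100 then 60 should give 200 then 220 µg. Divide by each bead's starting drug content (bead mass × drug fraction, in µg), multiply by 100, and plot mean ± SD.

Replace the zeros with "below LOQ", since they create a false dip in cumulative release. Calculate that tail twice, once assuming no further release after day 8 and once with readings set to the LOQ, and show the range.

Skip the t-tests. In Prism, compare 24 h burst and cumulative release at day 8, when everything is still quantifiable, each by one-way ANOVA with Tukey's test (n = 5 beads). If the spreads differ markedly, use Welch's ANOVA with Dunnett's T3. To compare curve shapes, use two-way repeated measures ANOVA through day 8 with the Geisser-Greenhouse correction.

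Keep your concentration plot as a check. A reading that halves between samples means no new release, while a fall well beyond half suggests degradation or a sampling error.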